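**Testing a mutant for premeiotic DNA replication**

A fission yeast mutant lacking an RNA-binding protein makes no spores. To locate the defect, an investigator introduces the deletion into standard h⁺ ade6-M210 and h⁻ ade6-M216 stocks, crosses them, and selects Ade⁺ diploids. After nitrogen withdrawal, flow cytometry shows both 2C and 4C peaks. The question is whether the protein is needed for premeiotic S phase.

Remake both mutant and control diploids from mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch mating type. Link natMX to one mat1 allele and hphMX to the other, cross the parents, and select fresh colonies on nourseothricin plus hygromycin. For the mutant, both parents must carry the deletion.

Adenine selection establishes diploidy but leaves mat1 unstable. Probably through switching, conventional cultures include cells expressing a single mating type, which cannot begin meiosis and can imitate a 2C block. They also include cells that mate, enlarging the higher peaks. Neither peak can therefore be safely attributed to the deletion.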